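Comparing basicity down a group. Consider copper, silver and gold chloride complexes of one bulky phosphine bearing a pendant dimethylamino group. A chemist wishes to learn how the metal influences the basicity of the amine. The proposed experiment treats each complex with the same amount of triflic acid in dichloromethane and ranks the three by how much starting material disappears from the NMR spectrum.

Such a ranking could mistake silver loss for amine basicity. Triflic acid reportedly suits a gold complex of this kind, yet protonates phosphorus and displaces the metal in its silver counterpart. Cold HCl protonates that silver complex at nitrogen, leaving Ag–P intact. Try each metal with 1 equiv of HCl at −70 °C, keeping to −50 °C or below. For silver, require N–H and a new silver-split signal in the proton-decoupled ³¹P spectrum. Verify copper and gold separately, and compare only complexes shown to protonate at nitrogen with their metal retained.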